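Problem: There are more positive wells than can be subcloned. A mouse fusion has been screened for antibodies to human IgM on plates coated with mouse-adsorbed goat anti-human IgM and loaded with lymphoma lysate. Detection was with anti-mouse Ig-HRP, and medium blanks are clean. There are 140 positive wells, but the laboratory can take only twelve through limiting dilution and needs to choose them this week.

Cause: Some positives may simply be IgM secretors. Adsorption on mouse Ig, which is mostly IgG, can leave capture antibodies that bind mouse μ chains. The conjugate then reports trapped mouse IgM regardless of specificity, so taking the twelve highest readings could fill every slot with irrelevant clones.

Remedy: Rescreen with a detector blind to IgM before ranking anything, and freeze backups meanwhile.

1. Coat fresh plates with F(ab')2 anti-human IgM, add lysate and supernatants, and detect with protein G-HRP. Do not reuse the intact goat coat, which binds protein G. An Fcγ-specific anti-mouse conjugate should also serve if it passes the controls below.
2. Run anti-mouse Ig detection alongside, keeping both antisera cross-adsorbed. It is more sensitive across mouse subclasses.
3. Include irrelevant mouse IgM and IgG at concentrations typical of supernatants, with and without lysate, plus uncoated wells. An IgM signal requiring the coat but no lysate indicates cross-capture.
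4. Accept the protein G plates only if irrelevant IgM reads at background and a known mouse IgG against human IgM remains positive.
5. Isotype the hits and repeat them without lysate. Give cloning priority to lysate-dependent wells seen by both detectors. Among wells seen only by anti-mouse Ig, keep lysate-dependent IgGs as reserves.
6. If IgM-class antibodies are wanted, assay those wells on directly coated human IgM. The sandwich traps genuine and irrelevant IgMs alike.
7. Confirm the shortlist on purified antigen and on IgM-positive and IgM-negative cells to exclude binders of co-captured proteins. Then subclone the best twelve.

Note: Direct evidence for this fault is limited and qualitative, and the mechanism is inferred from general immunochemistry. Repeat step 3 with each new lot of capture serum.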